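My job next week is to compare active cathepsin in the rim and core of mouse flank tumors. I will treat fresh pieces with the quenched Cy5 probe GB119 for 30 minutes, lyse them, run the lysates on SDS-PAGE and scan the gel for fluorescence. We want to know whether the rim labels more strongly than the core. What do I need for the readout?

Most people would scan in the Cy5 channel and integrate the bands, and that is my first thought too. Is there any reason to do more?

There would be if I were imaging the tumors with probe still sitting on them. GB119 activated on flank tumor emits a shifted spectrum compared with intact probe, though that rests on one example with no number attached. With both forms in the same pixel, I would record a reference for each, unmix them and count only the activated component.

But my samples go through a gel. Free probe runs away from the labeled cathepsins, so the bands contain no pool of intact probe for a second spectrum to account for.

I will load equal protein, keep each tumor's rim and core on the same gel, and include a piece treated with probe plus a 100-fold excess of GB111-NH2 to see which bands depend on cathepsin activity. Then I will scan below saturation, subtract local background and compare band intensities. One Cy5 channel is right for this job.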